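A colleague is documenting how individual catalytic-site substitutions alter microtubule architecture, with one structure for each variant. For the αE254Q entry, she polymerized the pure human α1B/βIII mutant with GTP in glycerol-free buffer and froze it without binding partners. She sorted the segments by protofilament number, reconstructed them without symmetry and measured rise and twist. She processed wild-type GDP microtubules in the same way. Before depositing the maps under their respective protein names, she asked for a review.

Her sample is the right one, and the analysis can proceed.

Pure αE254Q becomes a problem when its lattice is taken to represent the native GTP cap. It grows and nucleates faster than wild type, curves and shows about half the expansion of the best mimic. A cap estimate therefore needs roughly 20% Q with 80% αE254N, adjusted to wild-type growth speed and checked on independent properties.

Her subject, however, is the mutant itself. It stands in for nothing, and its peculiarities are what she set out to describe. Adding αE254N would obscure them. She should finish in the ordinary way.

1. Confirm the protein's identity by mass spectrometry, and check the nucleotide in pelleted polymer so that the entry is labelled correctly.
2. Calibrate the pixel size for both datasets. A 1% magnification error shifts the dimer rise by about 0.8 Å, which is comparable to the differences of interest.
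3. Report the full distribution of protofilament numbers. Microtubules with 12 protofilaments are common for this mutant and belong in the description.
4. Note how many curved filaments were excluded during picking, so that readers know which population the maps represent.
5. Refine each well-populated class using independent half-sets, and verify the seam position and the α/β register.
6. Compare rise and twist only between classes with the same protofilament number, and estimate uncertainty from independent preparations or subsets of whole microtubules.
7. Deposit the maps with the isotypes, buffer, temperature and nucleotide state. State that the wild-type reference contains GDP, so the two samples differ in nucleotide as well as at residue 254.

No ratio titration or new sample is needed. Once these routine checks pass, she can report the structure as the GTP-bound αE254Q microtubule, as she intended.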